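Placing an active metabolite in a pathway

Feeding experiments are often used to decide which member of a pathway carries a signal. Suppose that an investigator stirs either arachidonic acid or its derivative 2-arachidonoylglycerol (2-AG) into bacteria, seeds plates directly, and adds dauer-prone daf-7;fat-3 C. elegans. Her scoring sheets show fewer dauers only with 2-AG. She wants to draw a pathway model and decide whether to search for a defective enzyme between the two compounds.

Rescue scores reflect how well a compound is delivered as well as what it does inside the animal. Free arachidonic acid mixed into food at seeding can appear inactive although its methyl ester rescues. An apparent block between precursor and product may thus be created by the choice of reagent, and the sodium salt probably carries the same risk.

Before searching for an enzyme, repeat the precursor treatment with 50 µM methyl arachidonate, calculated over the agar. Mix 5 µL of a 100 mM ethanol stock into the bacteria for each 10 mL plate just before use. Include solvent, free-acid and 50 µM 2-AG plates, all with 13 µM cholesterol. Score 80–100 animals per plate after 72 hours at 20°C. The free-acid plates are worth keeping because the ester advantage rests on limited evidence and its mechanism is unproven.

If the ester rescues, the argument for a block disappears. Arachidonate need not be the signal itself, however, since worms convert it to 2-AG and anandamide. Noladin ether, a non-hydrolysable 2-AG analogue, helps test whether the product acts without releasing arachidonate. If the ester fails, measure these lipids in washed worms before drawing the model.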